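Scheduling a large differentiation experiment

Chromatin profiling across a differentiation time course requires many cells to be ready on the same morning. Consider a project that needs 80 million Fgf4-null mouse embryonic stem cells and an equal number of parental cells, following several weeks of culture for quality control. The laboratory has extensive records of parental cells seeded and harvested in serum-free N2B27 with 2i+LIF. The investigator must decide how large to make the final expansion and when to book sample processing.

The booking depends chiefly on the mutant's maintenance medium. Borrowing the parental medium and growth rate seems justified because MEK is inhibited in both lines. Nevertheless, extended serum-free culture can sharply reduce proliferation of Fgf4-null cells, and the shortfall compounds with each passage.

Grow the mutant from the beginning on fibronectin in 2i+LIF supplemented with 10% fetal bovine serum. Reserve at least one day in serum-free 2i+LIF before inducing differentiation, since serum signals could confound the response. Consider treating the parental control identically.

Serum may not restore the full parental rate, so calculate fold expansion, F, as cells harvested divided by cells seeded, using recent mutant passages. To obtain N cells after k passages, seed at least N/F^k. If F were 4, reaching 80 million in two passages would require 5 million cells. Assuming an F of 10 would leave the project with about a sixth of its requirement.

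The growth defect is a practical observation whose size and timing are not established. Plot cumulative doublings during quality control before confirming the date.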